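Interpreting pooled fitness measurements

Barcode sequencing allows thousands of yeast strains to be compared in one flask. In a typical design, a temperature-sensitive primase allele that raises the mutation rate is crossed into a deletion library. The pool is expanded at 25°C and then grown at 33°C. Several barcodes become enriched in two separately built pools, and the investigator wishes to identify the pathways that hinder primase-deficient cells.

The telling detail is that a mutator was propagated under competition. Any lineage that regains primase, perhaps through a spontaneous suppressor, carries its barcode upward, and a second pool repeats the same selection. Before assigning pathways, recover the enriched clones from the pools themselves. Warm them alongside wild type and the single mutant until the latter's primase subunit is depleted, then immunoblot with a loading control. Clones with restored protein reveal nothing about living with its shortage. Whatever the blot shows, backcrossing and gene add-back must establish whether the deletion causes the advantage.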